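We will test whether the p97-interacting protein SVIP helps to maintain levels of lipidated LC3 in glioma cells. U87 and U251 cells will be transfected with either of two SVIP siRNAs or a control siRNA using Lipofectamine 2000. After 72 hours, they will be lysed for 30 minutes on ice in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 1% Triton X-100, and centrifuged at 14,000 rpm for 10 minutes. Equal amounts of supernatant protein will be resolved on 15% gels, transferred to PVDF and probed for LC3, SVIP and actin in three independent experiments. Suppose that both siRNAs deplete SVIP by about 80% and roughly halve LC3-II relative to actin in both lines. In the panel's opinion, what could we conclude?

Since LC3-II is anchored in membranes and you analyse only the supernatant, it is worth asking whether the missing half could be in the pellet. Some LC3 can sediment with detergent-resistant p62 aggregates. However, 1% NP-40 plus 1% Triton X-100 for 30 minutes should dissolve autophagic membranes well. Knockdown would have to move about half of the normally extractable LC3-II into insoluble material in both lines, and nothing here suggests so large a shift. One blot of cells lysed directly in SDS would check this, but I would expect it to agree.

Transfection is another possible influence, because cationic lipids can raise LC3-II, and individual siRNAs have off-target effects. Your control receives the same lipid, though, and two different sequences giving similar depletion and the same response in two lines make an off-target explanation unlikely.

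The remaining risk is reading too much into the band. LC3-II abundance reflects both formation and removal, so it could fall through reduced LC3 expression, reduced lipidation or faster lysosomal turnover. That matters for a claim about autophagic flux, but your question concerns levels, and any of these routes would be consistent with SVIP helping to maintain them. A 15% gel, PVDF and normalization to actin suit that measurement.

You could reasonably conclude that SVIP helps maintain steady-state levels of lipidated LC3 in U87 and U251 cells under these conditions, with about 80% depletion roughly halving them. The result would not yet show that SVIP promotes autophagic flux or acts through p97. To distinguish reduced formation from faster degradation, repeat the knockdown with and without a few hours of bafilomycin A1. A deficit that persists would point to reduced formation, whereas one that closes would point to faster turnover.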